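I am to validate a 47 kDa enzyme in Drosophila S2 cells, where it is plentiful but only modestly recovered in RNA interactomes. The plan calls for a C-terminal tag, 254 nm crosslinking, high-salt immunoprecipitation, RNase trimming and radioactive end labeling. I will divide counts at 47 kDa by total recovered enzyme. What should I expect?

I would be searching only where a typical positive belongs. A search like that can come up empty simply because the real cases are of a less usual sort. Prime editors meet this when they seek nicking guides only beside Cas9's favorite DNA motif and overlook usable ones beside a weaker motif.

My favorite location is 47 kDa. Modest recovery might mean that all copies bind feebly, giving a faint band there. It might also mean that a scarce form binds well and runs elsewhere, and I would record nothing. That has slender support from yeast, so for flies I must look.

I'll image everything, probe the same membrane for the tag, and align the bands before attributing any to contaminants. Label should need both UV and the tagged protein. Each species gets its own denominator, since using total protein for a form making up 5% would understate its labeling twentyfold.

Seeing that form without UV won't tell me it existed in cells. Before writing "subpopulation", especially for a faster band, I'll exclude cleavage by incubating lysate, adding protease inhibitors and tagging the other end. If the main band is blank, I'll leave its binding open, as its RNA might label inefficiently.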